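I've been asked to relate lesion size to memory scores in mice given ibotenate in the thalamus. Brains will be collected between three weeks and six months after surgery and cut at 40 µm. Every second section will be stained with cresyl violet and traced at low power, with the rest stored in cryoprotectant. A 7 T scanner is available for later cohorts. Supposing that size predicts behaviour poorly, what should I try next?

Sparse sampling is the obvious suspect, but tracing alternate sections should leave little error from that source.

What bothers me more is that I would be finding the absence of one cell type with a dye that shows others too, at different times after injury. When reacting cells occupy a damaged area and later dwindle, its apparent size can change while the loss stays constant. Here glia could obscure the border, and their retreat would probably make the oldest lesions look smallest. I might bury a real relationship under differences in survival time.

After NMDA in rat thalamus, low-power cresyl violet tracing can recover only about half the NeuN volume, and less after several months. Other labs' findings vary, and mice given ibotenate may differ, so this is a suspicion to test. I'll stain stored sections with anti-NeuN, starting at 1:2000 for 18 hours, and outline the neuron-free zone, gliosis included, blind to scores. An undamaged structure measured with both stains will control for shrinkage. If I'm right, the disagreement should widen with survival.

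Scanning won't replace that. In rats, one-hour T2 brightness separates successful infusions from failures and vehicle, but exaggerates volume about fivefold. I'll calibrate it as a screen for future mice, and rerun the correlation using NeuN volumes.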